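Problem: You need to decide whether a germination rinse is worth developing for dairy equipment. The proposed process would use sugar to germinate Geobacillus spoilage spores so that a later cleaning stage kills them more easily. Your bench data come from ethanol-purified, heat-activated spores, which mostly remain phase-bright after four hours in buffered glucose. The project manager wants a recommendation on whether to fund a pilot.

The natural response is to reject sugar as a trigger, or to try more of it. Neither is justified yet. Ethanol cleanup followed by standard heat activation can all but eliminate germination in spores that respond well after either treatment alone.

1. Suspend the recommendation and grow three independent crops for four days at 55 °C.
2. Wash with water and divide each crop into four. Leave one portion untreated. Give the second 50% ethanol for one hour at 25 °C and four water washes. Give the third 100 °C for 30 minutes, then ice. Give the fourth ethanol and then heat, solely as a diagnostic.
3. Hold at 55 °C with and without 100 mM glucose. Examine 100–150 spores initially and at four hours, recording dark or grey ones as germinated.
4. Base the decision on the second and third portions, and use just one activation in later killing tests.

Measure survival on rich agar, because unresponsive spores may be alive. The evidence is limited to a few strains in buffer, so repeat the comparison in milk residue before scaling up.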